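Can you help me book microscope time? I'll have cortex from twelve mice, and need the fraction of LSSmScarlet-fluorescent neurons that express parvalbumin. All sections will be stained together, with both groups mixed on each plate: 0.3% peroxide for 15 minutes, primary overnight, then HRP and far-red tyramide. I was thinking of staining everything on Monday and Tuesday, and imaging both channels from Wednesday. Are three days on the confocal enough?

Batch effects would be most people's concern, and your mixed plates deal with them. But the timetable commits every sample to processing before anyone looks at a signal that is supposed to survive it. If a step serving the stain destroys that signal, all replicates fail together, and extra imaging recovers nothing.

For you, that step is the peroxidase block, and the signal is your denominator. By Wednesday you might have no red neurons, or a bright, unrepresentative remnant. Even at 0.3%, a quarter of an hour at room temperature can quench LSSmScarlet fully.

Switch to a far-red conjugated secondary and remove the peroxide. Then book two short pilot sessions, one before staining and one after, to image the same neurons at matched settings alongside a buffer-only section. Check retained intensity and the number of dim cells. Once those pass, multiply the pilot's time per section by your section count, and book the main run.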